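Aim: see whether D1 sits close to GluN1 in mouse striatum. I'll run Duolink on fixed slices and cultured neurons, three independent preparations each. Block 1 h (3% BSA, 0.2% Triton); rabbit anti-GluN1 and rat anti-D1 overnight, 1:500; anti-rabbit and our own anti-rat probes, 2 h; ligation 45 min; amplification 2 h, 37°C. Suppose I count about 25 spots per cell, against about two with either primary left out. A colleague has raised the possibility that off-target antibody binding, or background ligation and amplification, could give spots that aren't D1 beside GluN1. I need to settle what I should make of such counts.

A Duolink spot forms when two probes lie close enough to template a DNA circle, which places their targets within roughly 40 nm. If 25 spots per cell were misleading despite clean controls, the false signal would have to come from something that needs both primaries.

Background ligation and amplification do not meet that condition. Both probes and all the enzymes are present in the omission controls, which give about two spots. The same controls would expose the homemade anti-rat probe binding the rabbit primary or endogenous mouse IgG near GluN1. These sources would need to be about ten times larger than measured to explain the result.

Off-target binding by a primary is what omission cannot reveal, since removing an antibody removes its right and wrong binding together. Receptor antibodies do vary in quality, so the concern is fair. To overturn the reading, however, wrongly bound antibody would have to sit within tens of nanometres of the other primary often enough to supply most of the 23 excess spots. Scattered sticking does that inefficiently, and both intended targets are abundant in striatum and occupy the same dendrites. A strong cross-reaction with a neighbouring protein is possible, but nothing here suggests one, and it is unlikely with antibodies that give the expected staining patterns. The slices offer a convenient check, because genuine signal should be much richer in striatum than in overlying cortex, which has plenty of GluN1 but far less D1. D1 knockout tissue would be the strictest confirmation for that antibody.

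The counts are therefore good evidence that some D1 lies close to GluN1 in these preparations, at about twelve times technical background. They should be reported as a relative measure of proximity within roughly 40 nm, which does not by itself establish direct binding or give the number of complexes.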